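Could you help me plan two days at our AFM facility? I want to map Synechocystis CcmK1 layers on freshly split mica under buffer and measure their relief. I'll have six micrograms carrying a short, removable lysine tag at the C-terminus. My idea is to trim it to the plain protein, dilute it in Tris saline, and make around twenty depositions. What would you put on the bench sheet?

A cationic C-terminal tag helps hold CcmK1 on mica, allowing small amounts to form dished mosaics. Trimmed protein requires magnesium and approximately eightfold more material, and its layers are flat. Twenty such depositions would outrun your supply, so keep most of the stock tagged.

On day one, replace Tris with 10 mM phosphate, pH 6.5, plus 300 mM NaCl. Extended mosaics need a phosphate or sulfonate buffer. Add no magnesium, apply 60 ng in 2 μL, and leave it for 15–30 minutes. Scan without glutaraldehyde and take each profile from one image. Look for hollows some 30 nm across, edged by rims 1–2 nm high.

On day two, bring a trimmed portion, allowing two micrograms for the digest. Compare the forms in the same buffer at 60 and 500 ng, both with and without 5 mM magnesium chloride. This won't settle native shape. If load or magnesium flattens tagged layers, describe relief as condition-dependent. If both forms assemble under matching conditions and only tagged layers curve, present the two side by side.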